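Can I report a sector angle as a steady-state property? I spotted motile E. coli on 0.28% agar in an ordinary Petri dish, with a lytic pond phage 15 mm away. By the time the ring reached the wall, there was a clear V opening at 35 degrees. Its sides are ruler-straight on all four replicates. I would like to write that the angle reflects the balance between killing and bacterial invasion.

Your dish cannot establish that balance. Attractant goes unconsumed inside the V, so the gradient pulls both flanks inward. They can eventually merge, leaving a thin infection riding along with the ring. Expect this to take something like a day and more distance than your dish offers.

Repeat from the corner of a 24-cm plate under mineral oil, imaging for two days. Locate the front by subtracting successive images, then measure the gap there. Claim a steady state only when that width levels off and the infection moves as fast as the front.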